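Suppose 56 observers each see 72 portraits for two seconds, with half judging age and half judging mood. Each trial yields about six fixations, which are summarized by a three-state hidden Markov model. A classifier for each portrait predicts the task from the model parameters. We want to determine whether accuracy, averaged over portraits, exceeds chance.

Six fixations constrain a three-state model so loosely that different random starts settle on different parameters. Average accuracy is therefore a function A(y, s) of both the labels y and the seed s. Averaging over portraits need not make the dependence on s negligible.

Permutation varies y while s stays fixed. Its verdict thus applies to that seed alone, and to learn whether it survives, we must vary s.

Preselect S ≥ 10 seeds and refit everything with consistently ordered states. Cross-validate on the first principal component, estimating all preprocessing within training folds. Apply the same B ≈ 2,000 observer-level shuffles to every seed. Shuffled labels carry no task information, so accuracy well above 50% suggests leakage. Report each seed's mean, median, chance level and p, treating inconsistent significance as fragility.

A reasonable but unvalidated overall test averages A across seeds. With b shuffled averages reaching the observed one, p = (1 + b)/(1 + B). Increase S until the between-seed standard deviation divided by √S is small beside the margin over chance.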